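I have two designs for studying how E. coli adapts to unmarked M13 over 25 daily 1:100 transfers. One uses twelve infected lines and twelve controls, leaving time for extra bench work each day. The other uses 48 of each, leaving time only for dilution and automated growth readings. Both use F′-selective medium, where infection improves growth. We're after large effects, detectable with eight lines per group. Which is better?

Statistical power would normally argue against the smaller design, but twelve exceeds the eight you need. Consider instead what keeps each replicate a replicate. Its defining feature must be inherited through every division, with no marker enforcing that. Features of this sort can drain away unnoticed, and adding lines does nothing to slow the process in any one of them.

Your infected lines would probably throw off phage-free daughters as M13 copy number fell. In the large design, you would unknowingly pool lines that had lost the phage with those that had kept it, blurring its effect.

Take the smaller design, and spend the spare time on the phage. Even with a growth advantage and the receptor plasmid secured, M13 can drop out of most populations, and roughly 1% uninfected ancestor per transfer can hold it there. Prepare an overnight culture from frozen stock daily, bring it to your lines' density, and dilute it 1:100. Give every new well, controls included, 2 µl of this, 2 µl of its predecessor and 196 µl of medium. Growth can remain fast after the phage is lost, so spot each line's filtrate on susceptible ancestor at every fifth transfer, and examine negatives by PCR.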